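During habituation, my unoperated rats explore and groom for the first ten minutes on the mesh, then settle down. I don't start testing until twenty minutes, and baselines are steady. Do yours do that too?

I don't have rats of my own, but yes, that's just what healthy rats normally do on the mesh. They sniff, rear and explore the enclosure, have a bout of grooming, and then settle. Most protocols allow about 15 to 30 minutes for this, so your twenty minutes is typical and leaves a comfortable margin. With steady baselines, I wouldn't change it.

A few habits will help keep things that way:

- Give every rat the same wait at each session, at about the same time of day. If you load several at once, balance the testing order across groups, since the last rat has longer to settle.
- Apply the filament when the rat is awake and still, with all four paws down. Grooming and sleep both blunt responses, while a step is easily mistaken for a withdrawal.
- If a rat starts grooming or walks off during an application, let it settle and repeat that trial. If it dozes, rouse it gently and give it a moment before continuing.
- Spend the last few minutes of habituation sitting quietly by the rack, so that your arrival doesn't set them exploring again.
- Blot away urine before testing a paw, and clean and dry the mesh between batches, because unfamiliar smells prolong exploration.

If these rats go on to surgery, keep the same twenty minutes afterwards so that the readings stay comparable with your baselines.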